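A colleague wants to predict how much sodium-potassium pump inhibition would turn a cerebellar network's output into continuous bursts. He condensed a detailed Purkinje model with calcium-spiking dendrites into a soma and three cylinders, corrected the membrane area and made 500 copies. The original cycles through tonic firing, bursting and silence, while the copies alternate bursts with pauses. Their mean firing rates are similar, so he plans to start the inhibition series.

His threshold would be unreliable because the cells have already lost tonic firing, probably through dendritic shortening. Extra membrane cannot restore distance. He should insert a cylinder with dendritic channels between soma and chain, initially 400 µm long and 3 µm across, then tune it at his axial resistivity until all three modes return, lengthening it if bursting starts immediately. Each change requires a new area correction. These starting dimensions rest on one model, so he should check pump block and synaptic responses against the original before running the network.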